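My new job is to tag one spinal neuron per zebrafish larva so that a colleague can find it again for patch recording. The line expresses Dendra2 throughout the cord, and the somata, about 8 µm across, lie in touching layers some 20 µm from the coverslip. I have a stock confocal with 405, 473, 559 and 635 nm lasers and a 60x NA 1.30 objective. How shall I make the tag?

I can draw a boundary within the image plane, but I can't draw a floor or ceiling. Any change triggered by a single beam tends to extend along it, because material outside the focus is illuminated too.

With 405 nm light, that means a short column of red neurons, and my colleague could record from the wrong one while trusting the tag.

Primed conversion needs blue and red light to arrive within milliseconds of each other, which probably explains why it concentrates at their common focus. I might have assumed that this takes beam-separating optics, but at NA 1.30 it doesn't. The gel-based estimate at my depth is about 4 µm axially, comfortably inside a soma.

I'll measure 3 µW of 473 nm and 1.5 mW of 635 nm at the sample, and scan both together over a central 4 µm circle at 2 µs per pixel, for up to a minute. Physiology after this treatment is untested, so I'll check cell health, and hand over only larvae whose z-stacks show one red soma.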